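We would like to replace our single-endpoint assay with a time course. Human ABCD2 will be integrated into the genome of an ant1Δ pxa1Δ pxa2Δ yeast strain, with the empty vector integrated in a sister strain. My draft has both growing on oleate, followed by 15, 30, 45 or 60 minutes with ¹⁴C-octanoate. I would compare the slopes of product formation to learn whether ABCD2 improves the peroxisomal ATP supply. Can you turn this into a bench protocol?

The important change comes the day before the time course: grow the cells on ethanol. Oleate-grown cells of this background show no significant benefit from ABCD2, while ethanol-grown cells oxidise octanoate faster than their controls. Extra time points won't fix a culture condition that conceals the difference.

1. Make medium with 2% ethanol, 6.7 g/L yeast nitrogen base, 1 g/L yeast extract, 25 mM potassium phosphate at pH 6 and your strains' supplements. Omit oleate and Tween 80.

2. Grow independent cultures of both integrants in it overnight at 28°C. Bring along an ABCD1 strain as a positive control. That transporter also works after oleate growth, so a good ABCD1 signal is no reason to return to your draft medium.

3. Wash the cells and bring them to an OD600 of 1 in 9 g/L NaCl.

4. Set up a separate vial for every culture and time point. Dilute the cells tenfold into saline containing 50 mM MES at pH 6 and 10 µM [1-¹⁴C]octanoate, seal, and incubate at 28°C.

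5. Stop each vial with perchloric acid at its assigned time, and collect the CO₂ in NaOH overnight.

6. Add the label in CO₂ to that in acid-soluble products. Fit slopes over the linear range and compare ABCD2 with the ethanol-grown sister strain.

7. Follow a steeper slope with an ATP measurement, because oxidation depends on CoA too. A peroxisome-targeted ATeam sensor is the first thing to try. It works in oleate-grown cells suspended in 25 mM MES at pH 6 with 2% glucose, but grow yours on ethanol, and include nonbinding and cytosolic sensor controls.

If peroxisomal ATP also exceeds that of the sister strain, report support for ATP uptake through ABCD2. If only the slope rises, report that ABCD2 promotes octanoate oxidation.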